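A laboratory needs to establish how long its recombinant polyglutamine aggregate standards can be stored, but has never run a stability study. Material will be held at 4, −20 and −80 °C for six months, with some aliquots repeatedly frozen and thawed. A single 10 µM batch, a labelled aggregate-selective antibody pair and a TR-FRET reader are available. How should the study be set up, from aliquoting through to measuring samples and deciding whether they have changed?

Compare single-use aliquots from each temperature against a common reference at day 0, weeks 1 and 2, and months 1, 2, 3 and 6. Snap-frozen aliquots kept in liquid nitrogen make the best reference. Otherwise use untouched −80 °C aliquots, recognising that this cannot reveal their own drift.

Disperse the batch by brief, standardised sonication and keep mixing while dispensing 20 µl portions, undiluted, into low-binding screw-cap tubes. Allow three tubes per condition and time point, about 120 including references, cycling and spares. Avoid frost-free freezers. Give separate sets one, three and five freeze-thaw cycles at each freezer temperature, and assay them together.

At the outset, find the linear range by titrating twofold from a few micromolar to about 20 nM monomer equivalent. TR-FRET can lose huntingtin exon 1 aggregates in the blank below a few tens of nanomolar, though your construct and pair may differ. Work high in the linear range, perhaps around 500 nM in the well, so that degraded samples remain measurable. Also compare fresh with once-frozen material, and run three independent assays to establish normal variation. Reserve one lot of each antibody in single-use aliquots. At each time point, thaw and resuspend identically, dilute in buffer with 0.1% BSA, and run six dilutions within that range in triplicate beside the reference, buffer blanks and, if available, monomer. Keep incubation and reader settings fixed.

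Calculate recovery relative to the reference from blank-corrected 665/620 ratios. Set limits beforehand, typically 80 to 120% with parallel curves. Rises count too, since fragmentation can expose epitopes. Confirm failures with spare tubes, and assign shelf life as the last passing time before a confirmed failure, up to six months.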